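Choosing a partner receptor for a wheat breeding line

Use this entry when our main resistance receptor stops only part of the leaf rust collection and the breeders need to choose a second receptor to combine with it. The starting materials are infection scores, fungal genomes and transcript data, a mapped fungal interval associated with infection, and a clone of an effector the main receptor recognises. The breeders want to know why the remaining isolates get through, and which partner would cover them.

1. Locate the recognised effector, or trigger, and compare its presence, sequence and expression with infection scores. If it lies in the interval and explains the scores, ordinary recognition tests should suffice. If infecting isolates express it intact, the interval may encode a suppressor, since mapping cannot see a gene that does not vary.

2. Clone candidates from blocked and infecting isolates. Keep every gene with any protein or expression difference, because small changes can matter. Omit signal peptides for intracellular recognition.

3. Confirm that receptor plus trigger kills wheat protoplasts, since other species may lack signalling partners. Reduce receptor DNA if it kills alone.

4. Run the following together with a viability reporter, keeping trigger dose fixed and replacing omitted components with a neutral construct.
   - Receptor alone gives the baseline, B.
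   - Receptor plus trigger gives the death reference, D.
   - Receptor plus each allele tests recognition.
   - Receptor plus trigger plus each allele gives S.
   - Matching wells without receptor reveal toxicity and reporter effects.

   Never postpone the S wells. Without a trigger there is no response to suppress, so pairs alone would discard a suppressor as inactive.

5. Calculate rescue as (S − D)/(B − D) within each preparation, because batches differ. Even partial rescue by only the infecting allele supports suppression, provided neither allele alters the baseline. Receptor-dependent death with only the blocked allele indicates ordinary recognition.

6. Check that the tested alleles predict scores across the collection, because overexpression alone can mislead. List other variants as untested. Binding or phosphorylation is no substitute, as unrecognised variants can show both.

7. Choose the partner accordingly. If escape is by suppression, a second receptor for the same trigger might be suppressed too, so repeat the assay with it. Also test partners against the suppressor itself, which can trigger a different receptor. Confirm coverage on plants.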